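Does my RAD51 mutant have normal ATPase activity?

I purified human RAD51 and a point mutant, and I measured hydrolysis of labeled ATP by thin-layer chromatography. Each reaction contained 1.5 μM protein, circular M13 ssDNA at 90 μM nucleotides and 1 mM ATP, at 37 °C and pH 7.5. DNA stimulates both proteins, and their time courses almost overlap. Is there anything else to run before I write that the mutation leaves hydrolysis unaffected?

Yes, repeat the comparison with much less DNA. You have 60 nucleotides per protomer, twenty times what RAD51 can cover. That would be harmless if the rate leveled off, but wild-type activity peaks and then drops as ssDNA increases. A mutant need not drop in proportion, so one with little more than half the normal turnover can match wild type in your mixture.

1. Calculate the starting point as DNA (μM nucleotides) = 3 × RAD51 (μM). Yours is 4.5 μM.

2. Titrate both proteins, which is the step that matters most. Keep 1.5 μM protein and 1 mM ATP, and use 0, 1.5, 3, 4.5, 6, 9, 15 and 45 μM nucleotides. These give 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer.

3. Compare the positions and heights of the peaks. If the mutant peaks lower at the same ratio and more DNA cannot rescue it, weak binding is an unlikely cause. If it needs more DNA to peak, suspect binding or assembly. In that case, recheck both protein concentrations, run an independent binding assay and show the complete curves.

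4. Look at the points with little or no DNA. A mutant can be faster without DNA yet have a lower maximum, so give absolute rates as well as fold stimulation.

5. At the shared optimum, vary ATP from about 5 μM to 1 mM in triplicate. Fit v = kcat[E][ATP]/(Km + [ATP]), with [E] = 1.5 μM protomers. Working only at 1 mM can hide a severalfold change in Km.

The evidence for this masking is narrow, and the optimum may depend on your buffer, so rely on your own curves. Write "unaffected" only if the proteins still agree with wild type near its peak. Any claim about strand exchange needs its own assay, since slower mutants can remain proficient.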